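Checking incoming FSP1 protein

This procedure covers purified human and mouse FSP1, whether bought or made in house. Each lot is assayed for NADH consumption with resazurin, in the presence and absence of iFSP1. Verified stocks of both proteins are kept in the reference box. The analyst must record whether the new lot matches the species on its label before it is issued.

1. Choose the dose by titrating both references in this assay (0.01–100 μM, solubility permitting). Despite being human-specific in cells, iFSP1 inhibits both purified proteins, so demanding resistance at 30 μM rejects good mouse lots.
2. Test at √(human IC50 × mouse IC50), because this separates them best. Values near 0.33 and 13 μM give about 2 μM, leaving roughly 14% of human and 86% of mouse activity.
3. Set nonoverlapping limits from repeated reference runs, because these figures come from one laboratory and can shift with assay conditions.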